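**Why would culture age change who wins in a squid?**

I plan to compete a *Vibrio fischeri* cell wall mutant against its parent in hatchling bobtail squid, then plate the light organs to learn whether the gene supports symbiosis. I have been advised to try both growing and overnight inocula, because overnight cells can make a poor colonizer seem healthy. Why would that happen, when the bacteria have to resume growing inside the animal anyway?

**Best answer:** A *Vibrio cholerae* envelope mutant can colonize infant mice almost normally from stationary phase while falling some 50-fold behind from exponential phase. The reason is unsettled.

Growing cells constantly remodel their envelope, and such a mutant can have less peptidoglycan and greater bile sensitivity than wild type during growth. One explanation is that fragile, growing cells die soon after arrival, whereas stationary cells get through that stage before resuming growth. Another is that the general stress resistance of stationary phase protects a metabolically impaired mutant, with shape merely a correlate. Comparing the two inocula works under either explanation.

Squid lie outside the system where this is established, so treat masking as something to exclude. Expose one group of hatchlings to a 1:1 mixture of overnight cultures and another to a 1:1 mixture of early exponential cultures, at similar viable doses. Divide each animal's mutant-to-parent ratio by its group's input ratio, and compare the groups by Mann-Whitney U test. If the exponential index is clearly lower, report a colonization defect that overnight inocula hide.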